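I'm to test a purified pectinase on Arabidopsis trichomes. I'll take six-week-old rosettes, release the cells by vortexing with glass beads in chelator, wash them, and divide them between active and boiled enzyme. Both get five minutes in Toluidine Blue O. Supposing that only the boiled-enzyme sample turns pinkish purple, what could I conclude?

I'd be inferring absence from a short treatment of walled material, where poor penetration can give the same blank. Antibiotics can fail against bacteria in tissue-plugged catheter pieces, probably for that reason. Gently stirred trichomes would worry me: they stay pale at first and should get about an hour, probably because their walls are undamaged.

But that requires gentle isolation, and both my samples come from one bead-vortexed batch. Such trichomes mostly stain within five minutes, and digestion would hardly reseal them. I could conclude that the enzyme removed stainable pectin, though not how much. I'll use 0.01% dye for the usual five minutes.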